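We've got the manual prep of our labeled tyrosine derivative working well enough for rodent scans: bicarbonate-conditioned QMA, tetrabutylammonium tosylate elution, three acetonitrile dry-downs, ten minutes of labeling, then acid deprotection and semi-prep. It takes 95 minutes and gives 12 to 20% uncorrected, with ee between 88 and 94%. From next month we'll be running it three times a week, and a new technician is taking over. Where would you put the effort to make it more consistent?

I'd concentrate on base carryover and drying, the likeliest sources of variation in both ee and yield.

1. Standardize the QMA rinse and eluent volumes, because tosylate displaces base into the reactor. Bicarbonate conditioning can make that worse, so try a carbonate cartridge rinsed with water only (2 mL for 46 mg), or tosylate conditioning, before the handover. Neither is sure to help, so switch only if ee improves and yield holds.
2. Specify the time, gas flow and temperature for each dry-down, and check the labeling temperature inside a dummy vial.
3. Prepare single-use portions of precursor and eluent, and use fresh anhydrous solvent.
4. Record elution recovery, radio-TLC conversion, step times and ee every run, so you can trace a bad batch.

Then freeze the method and have the technician watch one run and perform three supervised from a checklist. Agree on a minimum ee now, and keep a spare conditioned cartridge ready. If you later need higher ee and your precursor is N-Boc, an N-trityl tert-butyl ester should resist racemization better.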